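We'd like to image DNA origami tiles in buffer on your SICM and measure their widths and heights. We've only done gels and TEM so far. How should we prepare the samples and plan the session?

Plan the first session as a feasibility test. A single-layer tile is only about 2 nm tall, and SICM broadens its edges and mixes surface charge into its height. If accurate dimensions are the priority, use AFM in liquid.

1. Remove excess staples by spin filtration or PEG precipitation, and check the batch on a gel.
2. Bring about 50 µL at 10–20 nM, plus filtered folding buffer containing 12.5 mM MgCl2.
3. Deposit 20 µL at 1–2 nM on freshly cleaved mica for five minutes, rinse gently with that buffer, and keep it wet. Prepare a fivefold denser sample too.
4. Start imaging in the same buffer. Adding NaCl or KCl improves the current but loosens the tiles, so have mica treated with 0.01% poly-L-lysine ready for imaging in 150 mM salt.
5. Use quartz pipettes with openings of 20 nm or less, and check the z calibration and noise on bare mica, aiming below 0.5 nm.
6. Find tiles in 2 µm hopping scans, then zoom to 500 nm with 3–5 nm pixels. Compare +100 and −100 mV to expose charge effects. Keep the two heights separate, since the pipette tends to stop closer to strongly charged surfaces and averaging won't reliably cancel that.
7. Level on the mica and measure at least 30 isolated tiles, reporting apparent heights and widths at half height for each polarity.

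Allow a full day and several pipettes. Bring your TEM dimensions, and check coverage by AFM beforehand if possible, so that a blank scan is interpretable.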